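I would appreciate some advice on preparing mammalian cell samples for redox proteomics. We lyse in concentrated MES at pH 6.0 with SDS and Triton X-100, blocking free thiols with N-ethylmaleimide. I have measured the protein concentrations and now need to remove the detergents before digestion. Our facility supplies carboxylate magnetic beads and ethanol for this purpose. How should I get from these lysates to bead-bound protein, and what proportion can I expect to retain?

Lysates like yours are made mildly acidic to slow artificial thiol oxidation, and they can enter the bead cleanup, called SP3, unchanged. Count on retaining around nine tenths or better during binding, with the blocking reagent still present. The customary advice to work at pH 7 or higher is unnecessary here, and electrostatic arguments exaggerate losses, probably because solvent-induced aggregation dominates.

Shear the DNA, add ten times the protein mass in beads, and bring ethanol to about 63%. Shake for five minutes and magnetize for two. Verify capture by checking your first supernatant on a gel.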